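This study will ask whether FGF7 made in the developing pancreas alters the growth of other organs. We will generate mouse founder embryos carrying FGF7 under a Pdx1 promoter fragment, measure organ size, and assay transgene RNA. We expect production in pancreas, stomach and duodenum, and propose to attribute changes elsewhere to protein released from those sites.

A promoter's published domain does not establish that other organs are negative. With FGF10 as cargo, the roughly 4.5 kb Pdx1 promoter is active in embryonic mouse lung and malforms it in about half of founders, sometimes in just one lobe. Our cargo differs, so we will check for local production before inferring action at a distance.

To select organs, we will first try listing those responsive to FGF7 and staining their buds for endogenous PDX1, around E12.5 for lung. Responsive organs will stay in the panel even if unstained, because staining cannot reveal a leaky fragment.

Several founders will be collected at each of E14.5 and E18.5. Every lung lobe, and each subdivision of the other developmentally related organs, will undergo transgene-specific RT-PCR alongside nontransgenic littermate and no-RT controls.

Negative results at both ages will be reported as no detectable local production, which leaves exposure to secreted FGF7 possible. Any positive organ will be classed as exposed, mapped by in situ hybridization, and excluded from claims of purely distant action.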